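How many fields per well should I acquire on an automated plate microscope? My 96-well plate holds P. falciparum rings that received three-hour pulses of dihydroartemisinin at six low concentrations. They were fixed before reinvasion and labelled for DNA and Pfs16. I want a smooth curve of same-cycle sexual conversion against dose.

Extra fields cannot establish conversion, because this treatment can raise Pfs16 positivity without yielding more gametocytes. Evidence is slim, so check with a sister plate kept in N-acetylglucosamine after the day-0 pulse, using doses that most parasites survive. For each well, measure parasitaemia on day 1, before rupture, and count only D-shaped or elongated gametocytes per red cell on day-4 Giemsa smears. Plot 100 × gametocytaemia / day-1 parasitaemia, together with gametocytaemia itself. Any Pfs16 increase remains unconfirmed unless these counts or an independent reporter support it.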